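Hide a demonstration of where rewards lie, and adults search less successfully, as though everyone had forgotten a little. In fact, much of the gap appears to come from a minority who remember every location and copy even the failures. Why they do so is unknown.

Bacterial biofilm assays can mislead too. Dissolving all the stain in a well adds the film on the bottom to the ring at the surface, and a heavy ring can hide a strong response below. In both cases, a concentrated change is reported as a mild, general one.

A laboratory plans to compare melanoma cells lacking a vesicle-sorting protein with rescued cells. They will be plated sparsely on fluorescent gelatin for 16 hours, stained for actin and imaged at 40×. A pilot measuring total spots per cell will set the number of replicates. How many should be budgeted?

That calculation rests on a total with two origins, and inherits any dilution in it. Spots between cells could be the copiers or the bottom film, with spots beneath cells as the steadier background. The pilot might then suggest a small effect, demanding needless replicates or ending the project.

Degradation at a distance, probably the work of protease released in vesicles, can change much more than degradation underneath. Use an actin mask to divide the pilot's spots, and calculate underlying spots per degrading cell and outside spots per cell-free area. Base replication on each measure's own effect and variability, with at least three independent experiments at matched density. Because cells can wander off their spots, also budget for tracking both lines on the same gelatin, every 10 minutes for 16 hours.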